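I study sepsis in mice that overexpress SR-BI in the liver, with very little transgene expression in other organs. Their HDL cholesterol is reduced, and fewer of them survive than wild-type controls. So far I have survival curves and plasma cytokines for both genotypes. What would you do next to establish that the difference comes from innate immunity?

Test for adrenal insufficiency first. An SR-BI-rich liver can nearly exhaust resting adrenal cholesterol and weaken the corticosterone response, even without adrenal transgene expression. Compare cortical Oil Red O staining and septic corticosterone between genotypes.

Next, rerun survival, giving each genotype either glucocorticoid plus mineralocorticoid or vehicle. Count it as rescue only if treated mice do better than vehicle mice of the same genotype, because steroids can erase a gap by harming controls. Rescue accompanied by depleted lipid and low corticosterone implicates the adrenals, while no improvement suggests other mechanisms.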